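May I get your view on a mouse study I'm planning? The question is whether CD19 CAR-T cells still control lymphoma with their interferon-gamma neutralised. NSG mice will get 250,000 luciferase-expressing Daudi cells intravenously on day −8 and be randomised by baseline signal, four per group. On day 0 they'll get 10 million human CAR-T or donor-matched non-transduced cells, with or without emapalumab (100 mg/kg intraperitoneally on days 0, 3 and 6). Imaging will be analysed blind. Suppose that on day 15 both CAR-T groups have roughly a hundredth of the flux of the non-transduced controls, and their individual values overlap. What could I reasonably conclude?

Your last dose comes nine days before the readout, so it is worth checking whether blockade lasts. Each injection gives a 20 g mouse 2 mg of antibody, roughly 13 nmol. Human IgG can clear quickly in NSG mice, but even a two-day half-life leaves about 0.6 nmol from the last dose alone, or roughly 200 nM in a few millilitres. Interferon-gamma at a generous 10 ng/ml is about 0.3 nM, and even producing a microgram daily would total under 0.5 nmol, against 40 nmol of antibody given. Clearance or saturation is therefore unlikely to explain the result, especially as much of the killing should occur early. Neutralisation inside tight cell contacts may be less complete, as with any antibody treatment.

The other question is how much dependence this model could reveal. Ten million CAR-T cells is a strong dose against a modest Daudi burden, and could conceal a partial loss of potency. Human interferon-gamma also acts poorly on mouse receptors, and NSG mice lack their own lymphocytes, so its effects through host immunity are absent from both arms. These points limit how far you can generalise, but they do not undermine the comparison. If the cytokine were essential for control here, blockade should move flux a long way across that hundredfold gap.

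You could reasonably conclude that these CAR-T cells retain substantial control of Daudi lymphoma through day 15 despite emapalumab, consistent with killing through perforin and granzymes. The non-transduced group given antibody accounts for any effect of emapalumab alone. I would report the flux ratio between the CAR-T groups with its confidence interval and describe it as no detectable impairment at this cell dose. That stops short of exact equivalence, durable remission or the same outcome in an intact immune system, but it answers your question for this model.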